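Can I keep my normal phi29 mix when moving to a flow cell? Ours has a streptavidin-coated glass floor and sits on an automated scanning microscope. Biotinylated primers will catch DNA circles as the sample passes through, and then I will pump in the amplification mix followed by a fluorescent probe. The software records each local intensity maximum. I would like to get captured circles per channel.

A single rolling circle product grown on streptavidin glass in ordinary buffer tends to spread into a faint shape with several maxima. Your channel has that same surface, so the scanner will miss some molecules and record others repeatedly. Make the amplification mix 15% in PEG 4000, which takes 30 µl of 50% stock per 100 µl. You should get about one bright, round dot per captured circle, far better than compaction oligos manage. That optimum comes from one slide type, so test 0, 10, 15 and 20% in spare channels.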